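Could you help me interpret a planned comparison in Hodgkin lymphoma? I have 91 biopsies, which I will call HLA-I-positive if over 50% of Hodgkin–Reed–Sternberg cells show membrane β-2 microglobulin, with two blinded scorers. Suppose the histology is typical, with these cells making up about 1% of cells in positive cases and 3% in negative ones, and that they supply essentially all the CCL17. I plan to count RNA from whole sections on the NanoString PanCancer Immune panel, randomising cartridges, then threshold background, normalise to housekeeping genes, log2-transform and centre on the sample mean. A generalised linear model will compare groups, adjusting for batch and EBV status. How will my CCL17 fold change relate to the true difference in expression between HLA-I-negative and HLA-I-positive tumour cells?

Whole-section CCL17 counts reflect expression per tumour cell multiplied by the abundance of those cells. Housekeeping transcripts come overwhelmingly from the surrounding infiltrate, so normalisation corrects for RNA input while leaving tumour content in the signal. Centring does not remove it, and adjusting for batch and EBV status removes only whatever part happens to track those variables.

The distortion is large. With 3% tumour cells in negative cases and 1% in positive cases, identical expression per cell would produce about a threefold difference. Hodgkin–Reed–Sternberg cells probably contain more RNA than lymphocytes, which would soften this ratio somewhat, but they remain too rare for that to cancel it.

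The measured negative-to-positive fold change will therefore be roughly three times the true per-cell ratio, an offset of about 1.6 log2 units. An observed threefold increase would suggest no per-cell difference, a sixfold increase would suggest a doubling, and equal counts would suggest that negative tumour cells express a third as much. To estimate the per-cell difference, measure the tumour fraction of each biopsy on an adjacent CD30-stained section and include its logarithm as an offset on the matching scale. CCL17 RNA in situ hybridisation, scored per tumour cell, would provide direct confirmation.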